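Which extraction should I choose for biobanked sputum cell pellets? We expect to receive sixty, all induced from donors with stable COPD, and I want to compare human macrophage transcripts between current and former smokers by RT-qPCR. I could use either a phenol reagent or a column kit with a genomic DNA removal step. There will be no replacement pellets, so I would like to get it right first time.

Standard extracts of stable COPD sputum contain bacterial DNA even after a DNA removal column, probably because some bacteria come through lysis intact. It adds to the apparent RNA concentration and escapes human-specific controls.

Choose RNeasy Plus Mini, and add a bead step. For each million cells, use the kit's recommended volume of lysis buffer and vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads. Spin for 1 minute at 12,000 × g, put the supernatant through the eliminator column, and purify RNA from what flows through. This takes bacterial DNA below detection by endpoint PCR.

Avoid substitutions. Glass beads of 3 mm leave some DNA, and so do ceramic beads with TRIzol, Direct-zol or TriPep. Cleaning up afterwards takes as many as six DNase rounds and gives higher Ct values.

Verify with universal bacterial primers on RNA that has not been reverse transcribed. Include an extraction blank and a sample spiked with bacterial DNA, and screen your polymerase for contamination first. If the spike amplifies and the rest are negative, proceed without DNase.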